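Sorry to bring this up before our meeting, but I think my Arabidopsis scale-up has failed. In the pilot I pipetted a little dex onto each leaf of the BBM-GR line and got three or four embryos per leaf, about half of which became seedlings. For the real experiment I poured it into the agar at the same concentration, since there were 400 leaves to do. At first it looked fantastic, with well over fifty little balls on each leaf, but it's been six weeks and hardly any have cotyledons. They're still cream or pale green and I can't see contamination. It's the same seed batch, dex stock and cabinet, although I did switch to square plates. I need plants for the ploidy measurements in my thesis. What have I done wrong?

This is probably rescuable. Most likely the embryos are stalled because of the change in dex delivery. Your pilot drops gave a small, local pulse, whereas dex in agar keeps BBM on across the leaf. That can start masses of embryos that stay globular, perhaps through excess BBM activity or competition. It was a reasonable shortcut for 400 leaves.

This week, rinse the tissue in sterile liquid medium and move small clumps onto your pilot medium without dex. Transfer again after a few days to reduce carryover. Leave a few on dex for comparison, and put some dex-free clumps in round plates to check the less likely possibility that ventilation matters. Seal with micropore tape.

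Look for cotyledons within two to three weeks. Even a few percent of your embryos would give you hundreds of plants. If they stay stuck, try standard shoot induction medium and root the shoots.

Also start 40 fresh leaves now using the pilot method, your surest route at roughly 70 seedlings. For future big batches, compare drops with three and seven days on dex agar, with leaves on nylon mesh so they transfer together, and count seedlings per leaf. If drops run off, try a 10 µl alginate bead soaked in 10 µM dex on top of each leaf, on dex-free agar. That's a tomato technique, so test a few leaves first.

Record each plant's source leaf and treatment, since longer culture can itself alter ploidy, and include seed-grown controls. At the meeting, you can report strong induction, a likely cause for the stall and a rescue plan.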